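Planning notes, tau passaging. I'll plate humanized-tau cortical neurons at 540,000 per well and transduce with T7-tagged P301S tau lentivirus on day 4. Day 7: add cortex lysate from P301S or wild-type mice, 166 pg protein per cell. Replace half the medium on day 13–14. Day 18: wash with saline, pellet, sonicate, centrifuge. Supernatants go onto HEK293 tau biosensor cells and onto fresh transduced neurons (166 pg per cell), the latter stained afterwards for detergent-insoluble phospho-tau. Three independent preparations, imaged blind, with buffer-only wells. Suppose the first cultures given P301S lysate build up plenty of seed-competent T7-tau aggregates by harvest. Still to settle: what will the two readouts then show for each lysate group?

The main thing I'd weigh is carryover. Each well receives about 90 µg of brain protein, and some of its seeds could survive inside or stuck to cells despite the medium change and wash. To explain a positive result alone, though, those remnants would have to supply nearly all the extract's activity. Your cultures have made plenty of seed-competent T7-tau, so leftover inoculum should only add to a real signal. If you want its share, run untransduced neurons through the same exposure as a rough upper estimate.

Overexpressed P301S tau could also aggregate spontaneously and make the wild-type arm positive. It generally stays soluble in unseeded neurons over two weeks, however, so I'd expect little background. Sonication should release small, active seeds that remain in the supernatant after an ordinary clarifying spin.

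I expect both readouts to show successful passage. Extracts from the P301S-lysate cultures should produce clear aggregation signal in the biosensor cells and detergent-insoluble phospho-tau inclusions in the fresh neurons. Extracts from the wild-type-lysate cultures should be at or near the buffer-only level in both assays.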